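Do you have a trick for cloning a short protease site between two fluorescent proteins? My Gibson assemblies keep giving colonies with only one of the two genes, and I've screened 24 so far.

The likeliest cause is shared sequence. Many fluorescent proteins, including EGFP and mCherry, have identical ends, so assembly can skip one gene. I would stop screening and redesign.

- Encode the protease site in the primers as a unique 25 to 30 bp overlap, and recode the shared ends with silent changes. For near-identical pairs such as CFP and YFP, order one gene fully codon-diversified.
- Rule out template carryover by transforming each fragment alone. If colonies appear, treat with DpnI and gel-purify.
- Check PCR product sizes, since primers can bind either gene, and amplify from separate templates.
- Use NEB Stable cells at 30°C to limit recombination.

If that fails, add the second gene by restriction or Golden Gate cloning, neither of which depends on homology.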